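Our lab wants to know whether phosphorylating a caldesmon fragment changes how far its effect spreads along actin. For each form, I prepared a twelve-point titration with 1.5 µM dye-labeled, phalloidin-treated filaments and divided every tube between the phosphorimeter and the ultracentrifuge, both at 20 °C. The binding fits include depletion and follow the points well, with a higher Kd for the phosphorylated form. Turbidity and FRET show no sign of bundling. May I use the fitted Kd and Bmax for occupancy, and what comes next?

Yes, use them. Fitted binding constants become doubtful when they are carried to a different actin concentration, because they may stop describing one or both proteins there. Dividing each tube gave your two instruments the same mixtures at the same temperature. Your fits therefore already describe binding in the optical samples, for both forms and over the entire range.

Start by reading v, the number of fragments bound per actin protomer, from the appropriate curve at each titration point. Next, obtain the angular amplitude from the initial anisotropy r0 and final anisotropy r∞, using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Then fit each form to θ = θsat − (θsat − θ0)(1 − v)^n, in which θ0 and θsat refer to undecorated and fully decorated filaments. The exponent n is your approximate measure of spread, in protomers per fragment. It supports propagation only where the curve does clearly better than a line. Present the maximal restriction alongside it, so readers can see whether phosphorylation alters the reach of the effect, its depth, or both.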